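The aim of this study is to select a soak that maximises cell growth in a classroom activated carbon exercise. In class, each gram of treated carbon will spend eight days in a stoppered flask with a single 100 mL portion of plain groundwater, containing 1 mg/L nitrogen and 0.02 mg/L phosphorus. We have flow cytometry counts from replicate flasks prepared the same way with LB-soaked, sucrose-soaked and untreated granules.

We will compare total cells per flask, with confidence intervals, and adopt the best soak. Flask rankings can mislead when the intended system receives flowing water or added minerals, because those can supply the nitrogen and phosphorus that sucrose lacks. Here the class also uses a single, unsupplemented filling. Its entire supply is 0.1 mg nitrogen and 0.002 mg phosphorus per gram, far below the roughly 1.2 mg and 0.26 mg needed for 10 mg of substrate carbon. The flask ranking therefore applies directly, and we expect it to favour LB.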